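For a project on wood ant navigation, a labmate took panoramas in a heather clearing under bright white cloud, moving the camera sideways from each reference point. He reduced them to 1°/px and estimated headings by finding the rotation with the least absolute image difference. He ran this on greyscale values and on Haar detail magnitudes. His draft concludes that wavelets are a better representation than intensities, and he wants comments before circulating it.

The conclusion needs another control. Haar details erase uniform cloud, whereas raw pixels retain a glaring skyline that probably ties the match to nearby, shifting heather. He should set the sky to zero in every reference and test image, preserve the remaining intensities, verify that skyline contrast drops, and rerun. At 1°/px, this can reverse the ranking. Unless wavelets beat those adjusted pixels, sky handling is enough to deliver the gain. He should also try 0.5°/px, where fine detail from distant plants gives wavelets their best chance.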